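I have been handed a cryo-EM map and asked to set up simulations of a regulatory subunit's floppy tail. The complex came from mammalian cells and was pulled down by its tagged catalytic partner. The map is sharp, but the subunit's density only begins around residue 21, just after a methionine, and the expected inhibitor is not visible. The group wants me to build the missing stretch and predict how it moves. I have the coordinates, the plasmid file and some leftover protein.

Blank regions in maps arise when residues either move or are absent, so I could be simulating a tail that was never there. Bases carried over ahead of a correct start codon may favor a shortened subunit that assembles well but loses regulation. The evidence is thin, so I need a direct check. I will inspect that junction and request two constructs, one cleared of leftovers and one starting at the internal methionine. We will compare both with our sample by high-resolution gel and inhibitor response. If ours matches the deletion, modeling waits for mass spectrometry.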